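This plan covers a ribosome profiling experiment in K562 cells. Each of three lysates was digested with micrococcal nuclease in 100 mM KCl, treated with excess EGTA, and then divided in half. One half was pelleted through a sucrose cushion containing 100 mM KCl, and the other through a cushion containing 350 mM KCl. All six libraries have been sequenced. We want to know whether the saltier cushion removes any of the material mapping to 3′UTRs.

Salt can raise the 3′UTR share when it is present during digestion, since these salt-tolerant fragments are readily lost to nuclease. Reports on that effect are mixed. Here, however, EGTA stopped the calcium-dependent enzyme before the samples were divided, so both halves share one digestion and the cushion really is a wash. We will proceed normally, dividing 3′UTR reads by all mRNA reads and comparing halves within each lysate. A consistent drop will indicate salt-sensitive material. We will check agreement across the three pairs, without needing a nuclease titration.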